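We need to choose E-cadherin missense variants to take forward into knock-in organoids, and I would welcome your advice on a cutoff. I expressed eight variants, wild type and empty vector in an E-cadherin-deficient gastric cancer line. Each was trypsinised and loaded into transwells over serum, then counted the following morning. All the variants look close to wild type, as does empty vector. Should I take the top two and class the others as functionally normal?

Please hold off on choosing. Until wild type separates from empty vector, a dead variant will also score as normal. Loading dissociated cells straight over serum may have let the wild-type cells cross before E-cadherin could link them, leaving you to rank noise.

1. Start with those two reference lines. Wash them and seed roughly 120,000 cells/cm² so that neighbours meet.
2. Most importantly, leave them on the membrane for 12 hours without serum, insulin or IGF1 in either compartment.
3. Use spare inserts to assess survival, premature crossing and α-catenin at wild-type borders. These conditions derive from NECTIN1 in melanoma, so gastric cells may need a different density or wait.
4. Move the remaining inserts onto 10% serum, keeping the top serum-free, and fix them together 10–24 hours later.
5. Once the references separate reproducibly, repeat the panel, dividing each count by that run's wild type.

Prioritise variants that consistently resemble empty vector, after checking their expression. If the references still overlap despite good junctions, select with another readout, such as aggregation.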